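Seeing little of the protein versican's front end in a purified aneurysm extract, you might decide that the tissue contained little. But the purification grips charged sugar chains, and front ends that have been clipped off have none. They leave in an earlier fraction.

Eye researchers face a spatial version. Dissecting a retina removes some of its thinly populated margin, making the remainder look crowded. In each case, preparation decides which parts get to represent the original.

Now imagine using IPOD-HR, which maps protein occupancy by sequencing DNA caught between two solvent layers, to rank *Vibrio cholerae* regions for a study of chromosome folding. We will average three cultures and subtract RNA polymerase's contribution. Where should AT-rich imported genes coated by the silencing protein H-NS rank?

Once more, a separation stands between specimen and measurement. The solvent boundary acts as the purification does, and complexes that miss it, like the clipped ends, will be underrepresented. Heavily coated DNA could pass for empty.

In this bacterium, expect many of those regions near the bottom. They often give long runs of negative scores, probably because their complexes go elsewhere in the extraction. High-scoring domains are instead richer in GC and in metabolic genes.

Fortunately, comparison with the starting DNA makes the loss visible. Replace the single ranking with two searches, one for sustained enrichment and one for sustained depletion, each spanning about a kilobase or more. Treat a depleted stretch as a silencing candidate only if it is little transcribed and already negative before the polymerase correction.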